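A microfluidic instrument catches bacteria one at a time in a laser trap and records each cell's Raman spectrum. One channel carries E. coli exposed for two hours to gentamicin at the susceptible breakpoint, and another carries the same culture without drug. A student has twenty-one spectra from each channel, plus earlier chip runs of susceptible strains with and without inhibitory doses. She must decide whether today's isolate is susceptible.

**Question 1. Why might comparing the two channel averages mislead her?**

Near the minimum inhibitory concentration, one susceptible cell may gain nucleic-acid signal and lose protein signal, the next may show the mirror image, and a third may not change. These contributions largely offset each other, making an inhibited culture resemble a resistant one.

**Question 2. Would linear discriminant analysis on individual cells solve this?**

It would not. Responders lie on both sides of the unchanged cells, so a flat boundary captures at most one flank. With balanced flanks, it misses about half the responders.

**Question 3. What should she do instead?**

She should subtract each run's drug-free channel mean from all its background-corrected, normalised spectra. Using the earlier runs, she trains a support vector machine with a radial kernel to label single cells "effect" or "no effect". She calls today's isolate susceptible if at least eleven of the twenty-one treated cells show an effect. Because performance on trapped cells is not established, she first checks withheld days against growth tests, including resistant strains.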